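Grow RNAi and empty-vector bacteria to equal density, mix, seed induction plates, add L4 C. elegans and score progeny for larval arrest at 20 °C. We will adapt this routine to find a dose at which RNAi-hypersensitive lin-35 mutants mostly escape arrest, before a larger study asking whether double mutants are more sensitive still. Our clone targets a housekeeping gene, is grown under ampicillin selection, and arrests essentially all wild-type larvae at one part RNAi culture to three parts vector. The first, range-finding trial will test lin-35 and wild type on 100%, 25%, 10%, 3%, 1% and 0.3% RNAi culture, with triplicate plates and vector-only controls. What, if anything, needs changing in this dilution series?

The trial needs to locate roughly where lin-35 progeny begin to escape arrest. Wild type is already fully affected at 25%, so the mutant transition is expected below that. The two highest doses therefore confirm that induction worked, while the other four search in roughly threefold steps to about eighty-fold below the known effective dose.

The first question is whether that reaches low enough. If the wild-type midpoint were 10% and lin-35 were ten times more sensitive, its midpoint would be 1%, with substantial escape expected at 0.3%. A more potent clone could push escape below the series, but neither midpoint is known, and the wild-type curve would then help show how far to extend it. That is an acceptable outcome for a range-finder.

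Next, the mixing ratio must represent the dose eaten. The cultures are matched for density, and the empty vector carries the same ampicillin resistance, so selection will not remove the diluting bacteria. Unequal growth after induction could shift the proportions, but both worm strains receive the same lawns, and the larger study needs only a reproducible recipe. Even 0.3% represents 300 RNAi cells per 100,000 eaten, so escape through never encountering one is implausible.

Finally, the score registers progeny that hatch and fail to grow. Slow or sickly lin-35 larvae could look arrested without any knockdown, but the vector-only plates measure that background. Conversely, strong knockdown of a housekeeping gene could sterilise mothers or kill embryos, leaving few arrested larvae to count. Such plates would have conspicuously few progeny beside the controls, whereas true escape produces a brood that grows up, so the two are distinguishable. Triplicates are adequate for locating so large a change.

Nothing in the dilution series needs changing. Run the six doses with both strains and their vector-only controls as planned.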